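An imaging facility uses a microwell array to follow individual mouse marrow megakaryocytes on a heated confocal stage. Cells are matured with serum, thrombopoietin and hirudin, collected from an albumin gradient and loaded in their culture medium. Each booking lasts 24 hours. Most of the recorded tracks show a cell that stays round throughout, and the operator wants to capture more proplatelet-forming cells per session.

**1. Which loading step offers an improvement, and why?**

Change the loading medium. Straight after the gradient, rinse the cells gently without serum and load them in warm, serum-free DMEM. Fill the reservoir with it too. Megakaryocytes extend proplatelets almost only during G1, and starvation seems to keep them in that phase. Loading in growth medium forfeits that advantage, however many microwells are watched.

**2. Should the preceding culture change as well?**

No. Becoming polyploid takes repeated endomitotic cycles, so retain three to four days in DMEM with 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin. Hirudin becomes optional in the array: marrow cells generally require it in serum, but starvation works in its absence.

**3. How can the operator tell whether it helped?**

Not every laboratory sees a gain, so divide at least three independent harvests between separate chambers with and without serum, keeping thrombopoietin equal. From hourly frames, calculate 100 × megakaryocytes with proplatelets / all megakaryocytes. Count dead and escaped cells too, since dropping their tracks can mimic improvement.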